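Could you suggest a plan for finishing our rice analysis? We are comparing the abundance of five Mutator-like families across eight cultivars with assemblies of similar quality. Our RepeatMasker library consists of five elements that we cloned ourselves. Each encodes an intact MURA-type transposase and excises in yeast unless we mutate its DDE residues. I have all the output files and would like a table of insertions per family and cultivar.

You can go straight to counting. Superfamily totals mislead when library entries bear names unsupported by their transposases, because every hit inherits the name. Your five elements have Mutator-type enzymes with experimentally tested catalytic residues, so their classification needs no further work.

Use identical score and length cutoffs across cultivars, assign overlapping hits to the best-matching family, and combine pieces of the same insertion. Then tabulate loci by family and cultivar. Report them as Mutator-like copies, stating that the table covers these five families.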